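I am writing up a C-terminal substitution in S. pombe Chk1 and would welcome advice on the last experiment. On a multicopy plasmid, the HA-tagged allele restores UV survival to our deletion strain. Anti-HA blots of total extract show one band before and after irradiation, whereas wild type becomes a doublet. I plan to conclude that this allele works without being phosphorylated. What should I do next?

Test for weak phosphorylation first, since it can support normal survival without producing the doublet you see in wild type. Collect mutant, wild-type, S345A and vector cultures with and without 100 J/m² UV and recovery. Pull down HA from 10 mg of each extract, with phosphatase inhibitors present, and probe parallel blots for phospho-S345 and HA. A repeatable induced phospho-band, however slight, overturns your conclusion. Its absence supports "no detectable S345 phosphorylation" only if you recover as much mutant as wild type, wild type responds and the negative controls stay blank.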